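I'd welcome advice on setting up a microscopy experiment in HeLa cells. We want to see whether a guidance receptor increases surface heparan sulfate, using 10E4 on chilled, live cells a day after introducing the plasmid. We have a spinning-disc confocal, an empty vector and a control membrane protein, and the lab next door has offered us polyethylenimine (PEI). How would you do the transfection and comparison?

People often worry about intracellular staining contaminating a surface measurement, but chilled, intact cells keep the antibody outside.

I'd think harder about a carrier that enters cells by way of the molecule you want to count. A tool like that can use up its target in every sample, and any cargo that interferes with the process will seem to have made more.

The PEI on offer binds heparan sulfate proteoglycans and is internalized with them. Your controls could therefore fade while receptor-expressing cells stay bright, and you'd credit the receptor with building a richer coat. Protection of this kind is the probable explanation for ephrin-B1's apparent effect in HEK293T cells. Whether it occurs with your receptor in HeLa needs testing.

Giving every dish identical PEI won't settle that, because the receptor may alter what PEI does. Base your comparison on Lipofectamine, with all three plasmids and an untreated dish, stained together and imaged at the same settings. Accept the lipid only if its vector dish matches the untreated one, and otherwise try electroporation or an inducible line. If you also use PEI, confirm comparable receptor expression with a probe that doesn't bind heparan sulfate. Brightness beyond untreated cells with both carriers would support a real gain, whereas recovery toward them with PEI alone would point to protection.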